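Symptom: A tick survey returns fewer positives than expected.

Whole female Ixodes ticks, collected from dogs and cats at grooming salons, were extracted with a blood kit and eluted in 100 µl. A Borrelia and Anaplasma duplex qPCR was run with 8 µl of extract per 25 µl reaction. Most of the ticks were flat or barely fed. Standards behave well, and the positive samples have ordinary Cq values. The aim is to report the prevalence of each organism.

Likely cause: Host-collected ticks can carry inhibitors through a blood kit, however flat they look. Typically, some extracts fail outright while the rest amplify normally, and one target can fail while its partner works.

Check: Reports from different laboratories are mixed, so test your own material.

1. Choose 40–50 negative extracts spanning both hosts and all feeding stages. Unfed laboratory ticks are no substitute.
2. Spike both targets into the master mix at 10,000 copies each per reaction.
3. Run every extract at 2, 5 and 10 µl, with a spike-only control.
4. Count missing signals for each target, and also inspect Cq. Average Cq alone will miss the failures.

Remedy: Adopt a volume with no failures, usually about 2 µl per 25 µl, or less if necessary. Zero failures among n extracts puts the upper 95% limit near 3/n. Repeat all earlier negatives in duplicate at that volume before calculating prevalence, adding replicates if light infections matter. Do not use the spike failure rate as a correction factor, since selecting negatives enriches for inhibition.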